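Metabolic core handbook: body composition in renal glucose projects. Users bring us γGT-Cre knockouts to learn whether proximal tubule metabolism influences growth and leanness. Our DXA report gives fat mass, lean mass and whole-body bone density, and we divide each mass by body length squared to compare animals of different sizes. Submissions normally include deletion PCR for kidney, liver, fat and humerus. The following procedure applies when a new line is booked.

1. Request spinal tissue before interpreting anything involving length. γGT-Cre can excise in the spine with no signal in long bone. The humerus comes from lateral plate mesoderm, so it cannot speak for somite-derived vertebrae or the neural tube.
2. Have kidney cortex, lumbosacral spine, humerus, intestine and endocrine organs tested separately. Split vertebrae from cord and add tail vertebrae where practical, because pooling conceals the source of a band.
3. Include several mice, especially misshapen ones, since animals may differ. Use ear or muscle to detect germline deletion, because tail DNA may reflect regional activity.
4. Obtain tail scores from birth and spinal X-rays of the whole cohort. Tally curling, wedging and fusion by genotype. Appearance alone misses internal defects, and congenital focal lesions point toward development.
5. When spine is positive, flag length, whole-body density and all length-based indices as potentially confounded. At equal mass, a body 5% shorter has an index about 11% higher. Malformed vertebrae can also raise or lower projected density.
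6. Supply raw masses and separate limb lengths and densities. Changes in bones without excision, backed by mineral and hormone data, are stronger evidence of a systemic effect.
7. Ask the owner to map spinal recombination with a reporter in embryos and adults, and to check target expression there. Deletion may do nothing if those cells never use the gene.
8. Recommend an independent or adult-induced proximal tubule driver. A defect that vanishes despite similar renal dysfunction suggests an extrarenal or developmental source. Null/flox crosses also need Cre-negative null/flox controls, because every tissue lacks one copy.
9. If spine is unavailable, name the sampled tissues and write "axial deletion not excluded" on the report.

Support for this precaution is slim, and the link between spinal deletion and deformity is inferred. Steps 7 and 8 test it for each line. Renal and local effects can occur together.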